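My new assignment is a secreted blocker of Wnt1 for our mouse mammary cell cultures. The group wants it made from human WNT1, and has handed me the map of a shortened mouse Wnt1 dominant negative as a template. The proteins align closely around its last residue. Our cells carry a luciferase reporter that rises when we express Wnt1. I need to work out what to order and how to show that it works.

The close alignment tempts me to order one insert, but potency need not follow homology. With Wnt11, moving the stop 12 residues earlier improves the human inhibitor and impairs the frog one. Keeping the conserved cysteine guarantees nothing. That knowledge comes from a single ortholog pair in embryos, so WNT1 needs its own comparison.

I will order the aligned truncation, one about 12 residues shorter and another neighbor, each ending without added residues. I will transfect equal DNA amounts in parallel, including full-length WNT1 and the mouse inhibitor. Using a shared epitope, I will blot the human proteins, normalize to loading controls and compare with full length. Lysate abundance will not establish secretion, so I will check the medium separately.

The functional test must reveal direction. I will run each construct alone and with a submaximal dose of Wnt1. The one to keep accumulates well, does not activate alone and lowers the stimulated signal without harming the cells. Extra Wnt1 should counteract it. Its pilot effect will set my replicate numbers.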